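A challenge that is repeated or sustained often achieves less than it did at first, probably because living things adapt. Put volunteers through a stressful public speaking task and many keep brooding over it. Bring them back weeks later and the brooding may not increase, possibly because the task is no longer new. Their pulse still rises.

Or treat the yeast Candida with the drugs fluconazole and cyclosporin A together. Live counts sink over the first day, but by the third the culture is growing again, for reasons still unknown. These cases share a pattern: first and later responses disagree.

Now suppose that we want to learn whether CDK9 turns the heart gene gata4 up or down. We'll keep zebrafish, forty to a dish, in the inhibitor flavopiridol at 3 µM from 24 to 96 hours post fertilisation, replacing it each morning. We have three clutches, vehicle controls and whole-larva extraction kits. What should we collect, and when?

Our oldest larvae are the returning volunteers, or the three-day culture, so we should distrust them as witnesses to the first response. In fact, gata4 is reduced at 48 hours but elevated at 96. Look only then, and you'd announce that CDK9 represses it.

Those morning changes don't guarantee inhibition. Phosphorylation of CDK9's target, polymerase II Ser2, falls and then recovers, perhaps because Cdk9 accumulates. And remember the pulse: one sign can persist while another fades. In human cancer cells given other CDK inhibitors, a transcript can rebound within a day with phosphorylation still low.

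So measure gata4 and phospho-Ser2 a few hours after dosing, then daily through harvest. Read the direction where phosphorylation first sits clearly below same-age controls.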